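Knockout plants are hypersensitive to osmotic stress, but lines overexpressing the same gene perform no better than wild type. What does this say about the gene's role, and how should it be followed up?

Most likely the gene is necessary for normal osmotic tolerance but isn't limiting: wild type already makes enough, or the protein depends on a partner or activating signal that sets the ceiling. This is a common result, and it doesn't weaken the knockout evidence. It does make simple overexpression a less promising route to tougher plants.

I'd follow up in this order:

- Confirm that the gene causes the knockout phenotype, using a second independent allele or complementation with the native promoter. Check unstressed growth too, since sickly mutants often do badly under any stress.
- Check that the overexpressors make more functional protein. Measure transcript and, if possible, protein in at least three independent lines, because silencing is common and tags can interfere. Sample them alongside wild type both with and without the stress, using stable reference genes, and choose lines by their level under stress. Stress can alter promoter activity or RNA stability, so even a 35S-driven transcript may fall during the assay. If the excess disappears in every line, suspect the construct and treat the negative result as inconclusive. Crossing the construct into the knockout is also informative, as rescue shows that the protein works.
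- Make sure the assay could reveal an improvement. A dose that exposes a sensitive mutant may barely trouble wild type. For Arabidopsis, transfer four- or five-day-old seedlings to 0, 100, 200, 300 and 400 mM mannitol and measure new root growth after a week. Use about 20 seedlings per genotype across several shared plates, in three experiments, and test the genotype by treatment interaction.
- Establish how specific the defect is by comparing mannitol with PEG-infused plates, NaCl and controlled soil drying. Sensitivity to all of them suggests a general osmotic role.

If the construct rescues the knockout and keeps expression well above wild type under stress, but gives no advantage at any dose, accept that the gene isn't limiting and use the mutant to study mechanism. ABA responses, proline accumulation, water loss and stress marker induction are good first measurements. If improved tolerance is the goal, try an activated form for a regulated kinase or transcription factor, or coexpress the partner for a subunit of a complex. A stress-inducible promoter is the better choice if constant expression carries a growth cost that could be hiding a benefit.

Use seed from parents grown together, since batch differences can easily swamp a modest gain.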